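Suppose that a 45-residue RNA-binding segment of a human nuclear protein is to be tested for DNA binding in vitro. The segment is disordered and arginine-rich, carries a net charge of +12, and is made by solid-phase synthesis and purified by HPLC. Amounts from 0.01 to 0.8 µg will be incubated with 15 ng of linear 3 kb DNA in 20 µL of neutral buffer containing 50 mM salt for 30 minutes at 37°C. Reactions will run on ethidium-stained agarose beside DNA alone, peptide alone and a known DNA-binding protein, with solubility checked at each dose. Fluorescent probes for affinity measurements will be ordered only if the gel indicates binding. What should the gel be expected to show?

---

A 45-residue peptide weighs about 5.3 kDa, so 0.01 to 0.8 µg is roughly 2 to 150 pmol, or 0.1 to 7.5 µM. The DNA supplies about 45 pmol of phosphate. At +12 per peptide, the ratio of positive to negative charge runs from about 0.5 to 40, crossing neutrality near 0.02 µg. Could an RNA-binding segment simply ignore DNA? At 50 mM salt, that many arginines should grip either phosphate backbone, so I doubt binding will be too weak.

What would the complex look like? A tidy shifted band needs a soluble complex of fairly uniform composition that remains negatively charged. One peptide adds only about 0.3 percent to this 2 MDa DNA, which would be invisible. Hundreds can bind, however, and by then they are neutralizing the DNA and bridging molecules together. Most of this titration therefore favors condensates that stay in the well or disperse into the running buffer.

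Detection could suffer too. Ethidium must intercalate to fluoresce brightly, and condensed, peptide-coated DNA tends to exclude it. With only 15 ng loaded and a detection limit of a few nanograms, reduced staining plus smearing could leave a lane looking empty. That risks being read as degradation or a failed assay. The known binding protein may shift cleanly, and a solubility check can miss tiny condensates, so neither would settle it.

Real nuclease contamination seems unlikely, because a synthetic, HPLC-purified peptide has never been through a cell extract, and the DNA-only lane covers the buffer.

I am fairly confident that the gel will show free or slightly smeared DNA at the lowest doses, then abrupt fading or loss of that band, possibly with signal in the wells, and no discrete shifted band. I would treat a duplicate high-dose reaction with SDS and proteinase K before loading. If the intact 3 kb band returns, count its disappearance as binding, probably nonspecific, and order the probes.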